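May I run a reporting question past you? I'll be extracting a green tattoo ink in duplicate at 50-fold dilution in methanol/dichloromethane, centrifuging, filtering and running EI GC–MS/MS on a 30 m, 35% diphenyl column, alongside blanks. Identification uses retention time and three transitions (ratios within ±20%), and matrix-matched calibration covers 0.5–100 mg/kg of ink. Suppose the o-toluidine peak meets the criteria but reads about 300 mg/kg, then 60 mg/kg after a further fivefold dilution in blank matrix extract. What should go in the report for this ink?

My first reading is about 300 mg/kg. The original result is above your top calibrator, so it is only an extrapolation. The diluted one is within range, and, taking 60 as the value before correcting for that extra step, five times 60 gives 300. The agreement also tells me that the detector wasn't appreciably saturated.

Could another ingredient be sitting under the peak? The dilution can't answer that, because an interferent would dilute fivefold too. But to account for much of this signal, it would have to elute at the same time and give all three transitions in the right proportions. Glycols, preservatives and other ordinary ingredients are very unlikely to manage that, and a substantial contribution to one transition would upset the ratios. The closest mimics are isomers such as m- and p-toluidine, which are distinguished by retention, so I'm relying on your usual tight match to the standard. A 35% diphenyl phase is a normal choice for these amines, and nothing you describe suggests a shifted or shouldered peak. o-Toluidine is also a plausible impurity in a green ink, which may contain yellow azo pigment.

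So I'd keep the straightforward reading. Report o-toluidine at about 300 mg/kg of ink, using the mean of the diluted duplicates and your method's uncertainty. State that it was identified by retention time and three transitions and quantified at an overall 250-fold dilution.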